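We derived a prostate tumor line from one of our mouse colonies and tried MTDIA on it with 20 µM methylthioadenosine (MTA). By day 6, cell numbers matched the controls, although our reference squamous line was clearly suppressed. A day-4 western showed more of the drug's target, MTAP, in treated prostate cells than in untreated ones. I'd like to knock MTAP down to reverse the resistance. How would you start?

Results like these can arise when a sensitive line is simply slow. Extra MTAP may buffer accumulating MTA for a while, so growth looks normal on day 6 even though the IC50 will be nanomolar by day 12. Your western fits that idea, but it proves neither compensation nor lasting resistance, and the squamous line runs on its own schedule.

Start by finding out whether there is any resistance to reverse. Grow the unmodified cells for at least 12 days across widely spaced MTDIA doses, from roughly 1 nM upward. Pair every dose, including zero, with 0, 10 and 20 µM MTA, and replenish everything at 48-hour intervals. Sample for viable counts every four days, expanding the rest into larger flasks.

At each count, adjust for sampling losses and locate the dose leaving half as many cells as the same MTA level alone. Note the day and MTA level with it. The timing is not established for your model, so follow a falling IC50 until it levels off. Pursue resistance only if the curves remain flat.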